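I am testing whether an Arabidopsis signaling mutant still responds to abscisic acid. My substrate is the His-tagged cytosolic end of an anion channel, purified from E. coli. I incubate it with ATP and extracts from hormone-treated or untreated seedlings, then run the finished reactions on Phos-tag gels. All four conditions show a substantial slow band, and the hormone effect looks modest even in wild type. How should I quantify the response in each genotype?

The usual approach is to compare final shifted fractions, but that counts any phosphate added inside E. coli as the work of your extracts. Such background could be flattening your fold response. The evidence for it comes from a single substrate, so check yours first.

1. Run untreated and phosphatase-treated stock on Phos-tag and ordinary gels. Look for a phosphatase-sensitive slow band unique to Phos-tag. If there is none, go to step 4.
2. Incubate the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Try six hours at 37 °C, adjusting dose and time in a pilot beside a mock incubation.
3. Recover the substrate on Ni-NTA, since leftover phosphatase would undo the reaction. Dialyze into kinase buffer lacking phosphate and EDTA, then recheck the shift.
4. Repeat all four conditions with that batch, adding no-extract and time-zero controls.

Most importantly, calculate slow/(slow + fast) and subtract the time-zero value. Compare these gains with and without hormone within each genotype, on one gel.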